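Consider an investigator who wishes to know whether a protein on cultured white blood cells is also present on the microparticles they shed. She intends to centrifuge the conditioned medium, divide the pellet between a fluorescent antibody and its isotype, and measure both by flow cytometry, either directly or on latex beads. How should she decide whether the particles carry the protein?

She must first learn what that antibody does to particles without the protein. Leukocyte microparticles frequently give above-isotype signals for markers belonging to other lineages, while their expected markers manage roughly twice isotype at most. An isotype changes the antibody and a blank omits the particles, so neither reveals this error.

The proper reference is material from two or more cell types that lack the antigen, isolated exactly as the sample is. One type is too few: CD19 antibody, for instance, leaves platelet particles unstained yet labels stromal particles. Use equal particle amounts and the same antibody concentration throughout. Retain the isotype and antibody-only tubes, and add an established positive, such as platelet particles with CD41 antibody.

Beads require a further check, because blocking sometimes fails. Expose blocked, empty beads to each antibody. If they stay dark, stain after coupling. Stubborn background is a reason to try staining and washing before coupling, with the negative particles carried along.

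She should assign the protein only when the sample consistently exceeds every negative, and otherwise state that she detected no specific staining.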